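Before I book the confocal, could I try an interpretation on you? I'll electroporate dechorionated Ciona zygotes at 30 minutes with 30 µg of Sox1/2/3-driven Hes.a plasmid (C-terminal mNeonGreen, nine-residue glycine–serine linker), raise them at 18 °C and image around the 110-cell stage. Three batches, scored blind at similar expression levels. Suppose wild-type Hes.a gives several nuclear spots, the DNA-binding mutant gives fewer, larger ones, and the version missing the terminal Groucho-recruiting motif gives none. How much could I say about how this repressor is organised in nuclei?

You could reasonably say that expressed Hes.a forms nuclear clusters that require its Groucho-recruiting motif, while DNA binding influences their number and size.

I did wonder about putting mNeonGreen beside that terminal motif. But if the tag masked it, wild type should look like the deletion, and you'd be seeing spots versus none. Likewise, if the tag prevented DNA binding, mutating that domain should change little. So both regions appear to work in the fusion, probably helped by the flexible linker. All three versions share the tag, and matched expression with blind scoring makes the comparison fair. I'd book the confocal.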